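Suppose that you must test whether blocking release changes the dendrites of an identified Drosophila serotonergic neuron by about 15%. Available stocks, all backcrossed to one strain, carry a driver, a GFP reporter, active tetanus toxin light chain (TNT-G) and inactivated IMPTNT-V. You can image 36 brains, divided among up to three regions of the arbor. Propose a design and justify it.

Model answer: Genetic background is the obvious hazard, but the backcrossing deals with it. The harder issue is that the natural comparator is a modified form of the treatment, merely assumed to be harmless. A comparator that acts in the same direction takes its own effect out of the estimate. Thus an antiviral coating can seem worthless beside bare steel, which itself depletes some viruses during long wet contact, whereas inert plastic exposes the activity.

Were IMPTNT-V to shift branching by 5% and TNT-G by 15%, only ten points would separate them, and the effect might be overlooked.

IMPTNT-V can produce slight branching changes, perhaps from residual activity, although this rests on one cell type. I would therefore image twelve brains each of reporter-only, IMPTNT-V and TNT-G flies, all carrying the driver, and drop regions before dropping either control. I would compare each toxin line with reporter-only flies and with the other, accepting IMPTNT-V as neutral only if its confidence interval ruled out a meaningful shift.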